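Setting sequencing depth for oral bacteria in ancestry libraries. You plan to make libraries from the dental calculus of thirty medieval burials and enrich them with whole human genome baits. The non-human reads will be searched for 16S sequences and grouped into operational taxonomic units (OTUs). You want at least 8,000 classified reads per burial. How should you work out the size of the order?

Base the order on a measured yield of assigned reads. In ancient calculus, the whole human genome capture workflow roughly halves the fraction of apparent 16S reads assigned to OTUs, for unknown reasons. The 16S proportion does not fall, so the library looks healthy while a shotgun assignment rate overstates its usable reads.

1. Sequence a few libraries before and after capture. Subsample to equal read counts and process them identically.
2. Count unique apparent 16S reads and unique assigned reads per million sequenced, leaving duplicates in the denominator.
3. If the assignment rate drops but assigned reads per million hold, unassignable reads are padding the 16S count. No extra depth is needed.
4. If assigned reads per million drop, first try deeper sequencing in proportion to the loss, and confirm that it adds unique assigned reads.
5. Set the rarefaction depth from assigned counts.

If you can spare aliquots, use ordinary shotgun sequencing for the bacteria. Otherwise, divide 8,000 by the captured yield per million, and order that many million reads per burial.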